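**Selecting extreme cases**

An index that grows with an incidental characteristic will place cases with that characteristic near the top, whether or not they have the quality being sought.

Attention researchers, for example, score how well people learn to ignore a location where distractors often appear. Highly distractible people have more interference to remove, and so earn larger scores. Trials without any distractor are needed to measure that underlying susceptibility.

Memory researchers may credit participants with detecting a change whenever they reject a near copy of a studied image. Failing to retrieve the original also produces rejection, so hard-to-recall images gain an advantage. Offering a separate "similar" response helps to distinguish the two.

In each case, it takes an additional observation to expose the unwanted contribution.

**Worked case**

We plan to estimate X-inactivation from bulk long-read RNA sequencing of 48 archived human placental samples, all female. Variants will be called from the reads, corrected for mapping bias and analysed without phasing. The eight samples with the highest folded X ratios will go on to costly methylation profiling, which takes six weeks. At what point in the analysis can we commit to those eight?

Choosing the top of a ranking concentrates anything that inflates it. Here, a general imbalance between alleles would act as distractibility and forgetting do, lifting a sample's score without any extra skew. Some public mammalian libraries show this, and tissue mixture is one unconfirmed explanation. Whether these placental libraries do is unknown, but affected ones could take several of the eight places.

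A uniform, precisely estimated X imbalance is thus insufficient evidence of skew, and the additional observation must precede selection. Pass each sample's two autosomes closest in size to the X through identical variant calling, filtering and folded fitting. Because the platform differs, first establish that typical estimates fall at 0.50–0.60. Reject samples with either autosome at 0.60 or more, without attempting a numerical adjustment, and only then commit to the highest eight remaining.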